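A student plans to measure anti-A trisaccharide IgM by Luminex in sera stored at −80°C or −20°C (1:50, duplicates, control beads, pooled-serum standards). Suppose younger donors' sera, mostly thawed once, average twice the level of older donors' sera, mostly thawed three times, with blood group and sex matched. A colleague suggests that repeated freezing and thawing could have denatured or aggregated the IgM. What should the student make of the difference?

The bead signal depends on IgM that can still bind the A trisaccharide. Antibodies are well protected by the concentrated protein in serum and generally tolerate a few freeze–thaw cycles with little loss of binding. Thaw history does track age here, but to explain a twofold gap, each of the two extra cycles would have to destroy about 30% of the activity. That is far beyond the few percent one might roughly expect, so the colleague's suggestion cannot reasonably account for the result. With blood group and sex matched, the student should report that the younger donors have about twice as much anti-A IgM, giving a confidence interval and listing thaw counts in the methods.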